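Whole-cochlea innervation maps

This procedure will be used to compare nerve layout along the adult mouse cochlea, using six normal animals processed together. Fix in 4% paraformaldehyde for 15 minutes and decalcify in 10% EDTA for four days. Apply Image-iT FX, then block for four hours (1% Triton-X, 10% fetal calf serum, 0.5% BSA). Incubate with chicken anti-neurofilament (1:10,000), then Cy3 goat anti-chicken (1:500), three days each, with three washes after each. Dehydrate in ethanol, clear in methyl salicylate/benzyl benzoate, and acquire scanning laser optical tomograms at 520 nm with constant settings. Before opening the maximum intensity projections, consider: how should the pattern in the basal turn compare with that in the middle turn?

There is no secondary-only specimen, and the cochlea is itself a spiral, so background fluorescence will also follow its turns. To mislead, however, it would have to reproduce the anatomy of the nerves. Autofluorescence, limited here by brief fixation, gives a broad glow in the capsule and lateral wall. Stray secondary antibody, reduced by blocking and washing, tends to coat surfaces or form specks. Neither should produce an ordered fan of bundles connecting the spiral ganglion to the organ of Corti, so the layout can be read with confidence.

Expect the same basic plan in both turns: a spiral ganglion band joined centrally to the nerve trunk in the modiolus, with radial bundles running outward through the osseous spiral lamina to the hair cell region. The basal turn should trace a wider arc, continuing without a break into the tighter middle turn. Innervation may look somewhat denser in the middle turn, where fibres per inner hair cell peak. This arrangement should recur in all six animals.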